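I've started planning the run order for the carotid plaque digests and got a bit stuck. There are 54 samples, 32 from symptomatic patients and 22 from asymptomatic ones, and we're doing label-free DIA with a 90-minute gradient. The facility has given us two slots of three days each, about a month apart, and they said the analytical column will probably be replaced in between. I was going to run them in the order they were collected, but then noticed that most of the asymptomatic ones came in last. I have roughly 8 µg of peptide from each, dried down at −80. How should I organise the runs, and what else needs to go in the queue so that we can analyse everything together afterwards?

Run 16 symptomatic and 11 asymptomatic samples in each slot, because collection order would confound symptoms with the column change. Randomise within blocks of about five, roughly three symptomatic to two asymptomatic, balancing digestion batch too.

- Pool 1 µg from each sample and freeze single-use QC aliquots. Aliquot the samples at the same time, so freeze-thaw histories match.
- Start each slot with a blank, the facility standard and two pool injections. Repeat the pool every six or seven samples and at the end.
- Add iRT peptides throughout, keeping load, gradient and column type identical.

At two hours per injection, that's about 72 hours, so confirm the turnaround and trim a QC if necessary. Search everything together, include slot in your statistical model, and check that the pools agree after correction.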